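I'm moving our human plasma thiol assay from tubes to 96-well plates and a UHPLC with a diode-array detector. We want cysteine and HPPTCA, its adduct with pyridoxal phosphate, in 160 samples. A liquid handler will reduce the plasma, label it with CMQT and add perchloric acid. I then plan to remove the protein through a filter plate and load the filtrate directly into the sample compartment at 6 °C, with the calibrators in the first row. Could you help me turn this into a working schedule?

Clearing the protein, chilling and injecting quickly is the usual way to protect an analyte, but here it would start the run before HPPTCA has finished reacting. In CMQT-labelled human plasma, its peak grows for about five hours at room temperature after the acid goes in. Your first-row calibrators would give too little signal and inflate the results from wells that had reacted further. Cysteine barely changes, so it would give you no warning.

Schedule samples and calibrators alike as follows, working at room temperature until the spin.

1. Dispense 50 µL plasma, 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Mix and leave for 15 minutes.
2. Add 10 µL of 0.1 M CMQT and allow five minutes.
3. Add 10 µL of 3 M perchloric acid, seal the plate and **leave it for five hours**, precipitate included.
4. Centrifuge for ten minutes at 4 °C and transfer the supernatants.
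5. Separate on C18 with 0.1 M trichloroacetic acid, pH 1.7, and an acetonitrile gradient, recording at 355 nm.

Is this certain to work? You can rely on the five-hour rise, followed by at least 48 hours of stability, in human plasma prepared this way for HPLC-UV. Finished extracts need no cooling. Filtering first and letting the filtrate stand is only worth a try, because the peak appears to develop in separated supernatant but its rate there isn't established. If that would suit your robot, divide one HPPTCA-spiked plasma between the filter route and the steps above carried out in tubes. Reject the filter route if its HPPTCA peak is smaller by more than your normal assay variation.

For these 160 samples, acidify the plates in the morning, spin them five hours later and run them overnight.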